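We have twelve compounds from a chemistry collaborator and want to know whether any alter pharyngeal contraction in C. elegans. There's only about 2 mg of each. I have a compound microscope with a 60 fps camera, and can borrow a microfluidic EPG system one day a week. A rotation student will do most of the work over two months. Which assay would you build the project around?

I'd build it around video, which measures contraction directly and is available daily. At 60 fps you get roughly 6 to 12 frames per pump, enough for substantial changes.

- Spend two weeks establishing grinder kymographs, with vehicle and verapamil controls.
- Make 20 to 50 mM DMSO stocks. Soak day-one adults for an hour at 100 µM in 100 µL, which uses only micrograms.
- Film 15 worms per compound across three days, blinded, in 2 to 10 mM serotonin. Score rate, contraction time and grinder travel.
- Save the last three weeks for dose responses and EPGs on hits.

If rate changes confound duration, pace a pharyngeal channelrhodopsin strain, grown on retinal, with blue light at 1 Hz. EPG is the better primary assay if you suspect ion channel targets, but also score the small, late r spike, since standard E to R duration can miss terminal bulb effects. Evidence for that is mixed, so check against video. Retest negatives in permeable bus-5 mutants before calling them inactive.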